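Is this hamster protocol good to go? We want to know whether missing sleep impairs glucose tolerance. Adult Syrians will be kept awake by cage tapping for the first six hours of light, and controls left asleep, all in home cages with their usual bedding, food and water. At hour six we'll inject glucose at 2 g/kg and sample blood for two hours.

Your treatment also changes the opportunity to do something else that affects the test. With a self-service resource, whoever is awake can use more, and may need more, so identical cages can conceal different starting states.

Your tapped hamsters could arrive freshly fed while the controls have barely eaten, creating a tolerance difference that you'd blame on sleep. In mice, such a difference can vanish when neither group has food. Mouse results conflict, however: intake may more than double, or stay level while weight drops about 5%. Hamsters need checking.

Before running it, measure consumption, counting spilled, pouched and hoarded food. Take weights at hour six on two baseline days and after tapping. If consumption climbs, match it or clear all food, hoards too, from both groups. Keep weighing, because extra eating can coexist with a deficit. If weight slips, pair-feeding alone won't separate sleep from energy balance, so include undisturbed hamsters fasted to an equal loss, and confirm they sleep.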